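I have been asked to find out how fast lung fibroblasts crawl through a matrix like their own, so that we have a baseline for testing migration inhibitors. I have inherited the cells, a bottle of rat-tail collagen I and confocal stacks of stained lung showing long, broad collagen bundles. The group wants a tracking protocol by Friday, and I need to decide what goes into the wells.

Those speeds will depend on the fibers, so I need bundles first. Plain collagen makes the finest mesh, and even setting it at 4 °C is unlikely to suffice. I will gel at 37 °C with 8 kDa polyethylene glycol (PEG) at roughly 200 mg/mL final, or 100% fractional volume occupancy, because that much crowding lengthens and thickens fibers. Heavier PEG at that occupancy would shrink them, perhaps through viscosity. This guidance is thinly tested, so I will compare my gels with the lung stacks before tracking anything.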